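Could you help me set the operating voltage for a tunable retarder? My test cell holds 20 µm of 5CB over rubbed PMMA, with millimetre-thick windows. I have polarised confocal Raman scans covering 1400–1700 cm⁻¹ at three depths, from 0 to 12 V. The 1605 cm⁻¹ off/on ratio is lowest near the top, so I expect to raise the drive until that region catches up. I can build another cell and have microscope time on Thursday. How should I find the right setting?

Use Thursday to find out whether the top really lags. As the molecules turn, the refractive index changes and the focal volume is displaced and distorted. Your ratios therefore contain an optical factor that varies with both depth and voltage, and you could end up raising the drive to chase it. Your present range lacks the reference band needed to settle this.

1. Widen the range to include 625 cm⁻¹. This is the essential change. That 5CB band is insensitive to polarisation and provides a reference, N, from the same volume as your ring stretch, S.

2. Test it on a uniformly aligned, untwisted cell by rotating the polarisation. Proceed only if S oscillates while N remains constant.

3. Rebuild with a thin coverslip as the viewing window, and use a small pinhole, such as 25 µm. Your current glass could blur the focus over roughly the whole cell thickness.

4. Put roughly 1 mM [Fe(bipy)₃](BArF)₂ into a 0.5 µm PMMA layer. With 532 nm excitation, its 1486 cm⁻¹ maximum locates the interface, and a change on switching signals a focus change. Use this only for tracking.

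5. Polarise along the rubbing and record both liquid crystal bands at every depth and voltage. Calculate R = (S_off/N_off)/(S_on/N_on), propagating the noise in N. Also plot N_off/N_on, because evidence from other cells is too limited to predict its size in yours.

6. Compare the R curves. A lag that vanishes was optical and needs no extra drive. If a gap remains, examine field-off S/N, since poorer starting alignment can also lower R.

7. For full switching, choose the lowest voltage at which R has levelled off at every depth, without requiring equal plateaus. Confirm there that spectra at 0° and 90° coincide.

A thin layer may stay anchored at the walls without showing in R, so measure the residual retardance before fixing the specification.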